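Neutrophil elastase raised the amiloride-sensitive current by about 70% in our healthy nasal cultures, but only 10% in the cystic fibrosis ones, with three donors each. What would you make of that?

My best bet is that ENaC in the cystic fibrosis cultures is already largely cleaved by endogenous proteases, leaving little for elastase to activate. Three donors each makes that suggestive, so compare absolute currents donor by donor, since a higher baseline alone shrinks the percentage.

- Add apical trypsin, around 10 µg/mL, after elastase plateaus. Little further rise supports prior cleavage, whereas a large rise suggests elastase was inhibited, perhaps by retained mucus.
- Pretreat paired inserts with apical aprotinin, about 10 µM for two hours, then rinse and add elastase. A lower baseline and restored response would be your best evidence.

Match apical washing and time since mounting, because diluting surface liquid itself promotes cleavage. If the difference holds, add donors and blot surface γENaC for cleaved fragments.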